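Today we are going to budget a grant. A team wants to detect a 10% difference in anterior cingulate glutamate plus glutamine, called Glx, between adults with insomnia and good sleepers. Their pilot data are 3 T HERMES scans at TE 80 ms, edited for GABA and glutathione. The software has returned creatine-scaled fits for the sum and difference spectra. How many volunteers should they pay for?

A quick calculation from the sum spectrum would spend much of the budget overcoming measurement noise. The sum avoids subtraction, yet its Glx usually varies more between adults than Glx from the GABA difference spectrum, which also uses every transient. It can follow linewidth too.

For 80% power at two-sided α = 0.05, you need about 16 × (CV/d)² people per group. CV is SD divided by mean, as a percentage, and d here is 10. Assume roughly 22% for the sum and you need about 80. Assume 14% for the difference spectrum and you need about 32. Short-TE PRESS, near 7%, needs around eight.

So add PRESS in the same voxel and make it primary. You cannot manufacture it by rescaling, because neither HERMES estimate reliably puts people in the same order. If adding it is impossible, budget for an exploratory difference-spectrum analysis, with the sum as a sensitivity check.

Experience across labs is mixed, so calculate each CV and its measure's correlation with linewidth in your pilot before committing.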